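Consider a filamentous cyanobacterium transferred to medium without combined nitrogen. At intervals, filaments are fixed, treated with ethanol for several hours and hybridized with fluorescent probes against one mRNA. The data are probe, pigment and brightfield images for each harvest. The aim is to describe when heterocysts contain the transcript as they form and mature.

A transcript yields signal only if probes reach it. Roughly,

signal = background + abundance × access.

Signal above background therefore tracks abundance only while access is constant, and a blank can mean that either factor is near zero.

Access presumably falls as the heterocyst completes its envelope. Stopping at the first blank would be justified if access could only fall. Yet labeling can be reliable until about 20 hours, vanish near one day and return near two, probably because the aging envelope becomes leakier. Steady expression would then appear to stop and restart.

Three rules follow.

1. Since a blank does not predict later blanks, sample at 8–20, about 24 and about 48 hours, and pilot the interval between the last two.
2. Since both young and old cells can label, signal cannot establish age. Identify proheterocysts by reduced pigment and mature cells by an additional thick envelope, then calculate labeled cells divided by total cells for each class and time.
3. Since one product cannot determine two factors, test access with a ribosomal RNA probe and measure the transcript independently.

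The permeability explanation is inferred and the timing rests on one strain and protocol, so map your own window.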